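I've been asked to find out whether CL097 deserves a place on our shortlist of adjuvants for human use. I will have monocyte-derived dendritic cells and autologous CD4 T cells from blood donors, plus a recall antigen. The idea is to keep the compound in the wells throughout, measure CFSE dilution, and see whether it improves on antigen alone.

I can't treat poor division as grounds for rejection. In mouse dendritic cell and OT-II cultures, CL097 and CpG1826 suppress proliferation, although CpG works in mice. That isn't established for human cells, so I'll check.

Each donor gets solvent, 40 μM L-NMMA, 10 μM indomethacin and both, each with its own antigen-only control. The pair rescues mouse cultures best, though whether nitric oxide and prostaglandin synthesis both need blocking, or L-NMMA is underdosed, is unresolved. If solvent wells show no suppression, I'll omit inhibitors. Otherwise I'll report every arm and keep CL097 listed until animal testing decides.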